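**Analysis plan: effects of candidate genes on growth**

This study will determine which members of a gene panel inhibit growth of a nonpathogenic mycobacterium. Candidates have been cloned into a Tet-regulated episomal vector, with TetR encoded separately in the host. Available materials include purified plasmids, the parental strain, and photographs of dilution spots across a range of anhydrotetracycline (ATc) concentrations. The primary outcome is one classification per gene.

**Rationale.** Spot results will not settle negative calls, since induced cells may make less protein than cells with no repressor. Every construct will therefore also be transformed into the TetR-free parent.

**Measurement.** Each independent repeat will use equal DNA amounts and one cell batch, with empty-vector, known-inhibitor and no-DNA controls. Relative efficiency will equal construct colonies per microgram divided by empty-vector colonies per microgram in the same host. Preparations that transform uninduced TetR cells poorly will be remade.

**Threshold.** Values below 0.01 will provisionally count as positive. Because support for this value is narrow, we will check it against replicate variation and repeat borderline cases.

**Classification.** A reproducible positive in either assay will define an inhibitor, and genes detected only without TetR will be flagged. A call of non-inhibitory at the expression achieved will require normal growth on ATc, normal transformation and growth without TetR, and an intact promoter and insert in the repressor-free transformants. We will not use colony loss to distinguish killing from arrest.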